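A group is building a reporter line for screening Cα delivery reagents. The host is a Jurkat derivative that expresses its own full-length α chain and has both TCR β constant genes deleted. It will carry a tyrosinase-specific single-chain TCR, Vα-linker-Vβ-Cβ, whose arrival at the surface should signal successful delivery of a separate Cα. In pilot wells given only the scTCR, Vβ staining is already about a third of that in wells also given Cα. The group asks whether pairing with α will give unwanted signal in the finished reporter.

Rescue by a lone α overstates mispairing when the test omits competitors present in the destination cell. In an ordinary engineered T cell, β captures α and the supplied Cα occupies the scTCR. Here the destination is the test line itself. It makes no β, and an undelivered cell has no separate Cα. The simple rescue test therefore measures exactly the state that matters.

To derive the readout, consider what contributes to Vβ fluorescence. Autofluorescence, nonspecific staining and any scTCR that escapes unpartnered give a background, B. Pairing with α adds an amount, P. A reporter awaiting delivery thus reads U = B + P, so P = U − B. After Cα delivery it reads D, and its total signal above background is D − B. Unwanted signal as a fraction of the positive signal is then (U − B)/(D − B). No allowance for competition belongs in the numerator, because none will occur in those cells during the screen.

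Obtain the terms as follows.

1. Disrupt the α constant gene in a portion of the host cells and introduce the scTCR. Their staining gives B.
2. Introduce the same amount of scTCR into the unmodified host to obtain U.
3. Give that host both scTCR and Cα to obtain D.
4. Stain all three together for the construct's Vβ, gate on live cells with comparable transgene expression, and record median fluorescence.
5. Repeat independently, calculate the fraction, and compare U − B with the variation between repeats.

If U reproducibly exceeds B, accept the plain reading that α carries the scTCR to the surface and will do so in the finished reporter. Should that leave too little separation between delivered and undelivered cells, build the reporter in the α-disrupted host and verify that Cα still switches its staining on.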